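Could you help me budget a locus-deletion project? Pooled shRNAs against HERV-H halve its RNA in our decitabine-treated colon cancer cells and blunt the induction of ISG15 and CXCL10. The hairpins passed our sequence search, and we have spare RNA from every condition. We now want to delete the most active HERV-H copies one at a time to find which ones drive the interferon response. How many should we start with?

HERV-H is the only endogenous retrovirus you measured, yet every deletion assumes it supplies the active RNA. Knockdown might also lower distant families by weakening interferon or NF-κB feedback on their promoters, which sequence searches cannot predict. Evidence is limited, so check your spare RNA before budgeting.

Run RT-qPCR for about five other expressed families, including some without hairpin matches. Calculate 2^(−ΔΔCt) against reference genes and non-targeting controls. If confidence intervals exclude meaningful drops, proceed. If others fall, attribute the phenotype to several reduced families and reconsider deleting only HERV-H copies.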